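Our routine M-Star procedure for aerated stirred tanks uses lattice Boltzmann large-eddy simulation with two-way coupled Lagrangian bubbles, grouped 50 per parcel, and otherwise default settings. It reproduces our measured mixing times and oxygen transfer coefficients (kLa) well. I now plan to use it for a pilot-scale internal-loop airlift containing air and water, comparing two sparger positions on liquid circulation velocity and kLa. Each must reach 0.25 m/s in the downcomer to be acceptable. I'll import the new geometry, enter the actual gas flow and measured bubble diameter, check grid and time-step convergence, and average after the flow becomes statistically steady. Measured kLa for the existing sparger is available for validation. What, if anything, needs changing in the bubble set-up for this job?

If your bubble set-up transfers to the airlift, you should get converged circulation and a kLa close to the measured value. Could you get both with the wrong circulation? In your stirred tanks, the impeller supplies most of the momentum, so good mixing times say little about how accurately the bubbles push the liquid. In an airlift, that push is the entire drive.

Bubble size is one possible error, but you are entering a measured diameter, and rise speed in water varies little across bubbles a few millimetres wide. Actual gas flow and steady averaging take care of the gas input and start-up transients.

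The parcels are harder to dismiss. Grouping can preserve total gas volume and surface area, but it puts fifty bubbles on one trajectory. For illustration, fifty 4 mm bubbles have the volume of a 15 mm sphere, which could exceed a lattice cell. Putting that much buoyancy into one cell could be numerically awkward, which makes me question whether the solver applies all of it. If it damps the force, the loop loses part of its drive even though the gas flow is correct, and the calculation can converge neatly on the wrong velocity.

The existence and size of such damping cannot be reasoned out; they are experimental findings, resting on limited evidence. M-Star scales the force by the bubble count to a power, the third-law coupling exponent, whose default has been 0.5. Your parcels would transmit only about 14% of their force. At pilot scale that can cost around half the circulation while kLa stays close, since longer gas residence increases interfacial area. So you could indeed pass both checks and reject a sparger that really exceeds 0.25 m/s.

Smaller groups would be a poor cure, because ten bubbles would still push like three. I would set the exponent explicitly to 1 and retain parcels of 50 for both positions. As defaults can change between versions, read the current value first. Then benchmark one case against a parcel size of one, comparing velocity separately from kLa, before accepting or rejecting either sparger.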